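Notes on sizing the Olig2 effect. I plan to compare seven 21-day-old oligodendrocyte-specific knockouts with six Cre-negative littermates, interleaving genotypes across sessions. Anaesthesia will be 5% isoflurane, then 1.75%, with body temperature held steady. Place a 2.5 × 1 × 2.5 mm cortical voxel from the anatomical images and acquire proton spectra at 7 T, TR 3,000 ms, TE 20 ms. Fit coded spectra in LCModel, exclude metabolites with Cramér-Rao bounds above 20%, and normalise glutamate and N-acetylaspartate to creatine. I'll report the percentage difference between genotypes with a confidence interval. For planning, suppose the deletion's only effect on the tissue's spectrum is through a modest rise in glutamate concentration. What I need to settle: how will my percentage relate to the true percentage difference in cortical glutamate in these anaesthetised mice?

Let's write down what we measure: glutamate signal divided by total creatine signal, in knockouts relative to controls. Any factor common to both groups cancels, including coil sensitivity and the relaxation weighting at this TR and TE. A 10% rise in glutamate therefore gives a 10% rise in the ratio, unless something changes the denominator or misassigns signal.

We should consider creatine first, because a 5% fall would mimic roughly a 5% rise in glutamate. Under our planning assumption, though, creatine is unchanged, and exchange between creatine and phosphocreatine leaves their sum intact. In the real data, a parallel rise in N-acetylaspartate over creatine would prompt us to check the reference.

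Next, the fit could trade glutamate against glutamine or macromolecules. At 7 T and 20 ms, with a decent shim and matching basis set, glutamate is strong and its 2.35 ppm resonance is reasonably distinct. A proportional fitting error cancels, while a constant offset of 10% of the glutamate signal would only turn a true 10% into about 9% or 11%. Nothing here gives the genotypes different linewidths or baselines. With adequate averaging, glutamate and creatine should also have bounds well below 20%, so that filter should not selectively remove low values.

Finally, our 1 mm voxel is about as thick as the cortex, so we may include a little neighbouring tissue. Cerebrospinal fluid contributes almost none of either metabolite, and even a tenth of the signal coming from unaffected tissue would dilute the effect by only about a tenth.

We should thus expect our percentage to approximate the true percentage difference in cortical glutamate in these anaesthetised mice, with no correction needed. Precision is the main limit: if animals vary by roughly 5 to 8%, seven against six gives a 95% interval of about ±6 to 10 percentage points.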